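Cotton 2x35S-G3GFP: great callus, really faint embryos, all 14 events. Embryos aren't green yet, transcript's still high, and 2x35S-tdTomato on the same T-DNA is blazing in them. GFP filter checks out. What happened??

My best bet is that G3GFP itself is the weak link. In cotton it can be bright in callus and turn pale as embryos form, while sfGFP and Clover stay bright from the same promoter. Fourteen events, abundant transcript and bright tdTomato on the same T-DNA argue strongly against silencing or position effects, and there's no chlorophyll to blame yet.

Why it fades is unknown, though poorer folding, slower translation or faster turnover could sink it. Changing the protein is the practical fix. The other real candidate is optical. Dense embryos scatter and absorb blue light far more than translucent callus does, and cotton phenolics add green background. In that case, sectioning or clearing should recover the signal.

To tell them apart, halve a few fresh embryos from three events and image the cut faces by confocal, beside callus and untransformed embryos. Keep the settings fixed and the red unsaturated. If the green to red ratio in exposed cells matches callus, it's optics, and you can use vibratome sections or formaldehyde fixation followed by ClearSee.

If the ratio stays low, run an anti-GFP western on callus and pooled embryos, about 20 µg of protein per lane, extracted with PVPP to handle the phenolics. A weak embryo band means poor translation or faster turnover. A normal band suggests the protein is present but dark, and two days at 22°C may help if folding is the problem. If your GFP is fused or targeted, suspect that addition too, especially if it leads to an acidic compartment.

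If you only need to track transformed tissue, keep all 14 events and score by tdTomato. If you need green, keep 2x35S and switch to sfGFP or Clover, ideally nuclear localized to concentrate the signal. Transform existing embryogenic callus to save months, and judge the replacement in embryos of your cultivar before scaling up.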